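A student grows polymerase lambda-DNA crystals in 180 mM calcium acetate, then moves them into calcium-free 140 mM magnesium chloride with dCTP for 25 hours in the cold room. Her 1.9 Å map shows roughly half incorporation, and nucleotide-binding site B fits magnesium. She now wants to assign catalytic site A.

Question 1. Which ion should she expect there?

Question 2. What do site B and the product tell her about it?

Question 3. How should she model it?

Answer 1. The crystals grew in concentrated calcium, which may still fill about 70-80% of site A. Evidence for that figure is limited, so she must test it.

Answer 2. Neither demonstrates exchange at A. Site B can exchange separately, and product accumulates throughout the soak, whereas occupancy describes the instant of freezing.

Answer 3. She should start with 0.7 calcium and 0.3 magnesium, then refine occupancies totaling at most one, keeping B-factors near the ligands' values. An anomalous peak at A would support calcium.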